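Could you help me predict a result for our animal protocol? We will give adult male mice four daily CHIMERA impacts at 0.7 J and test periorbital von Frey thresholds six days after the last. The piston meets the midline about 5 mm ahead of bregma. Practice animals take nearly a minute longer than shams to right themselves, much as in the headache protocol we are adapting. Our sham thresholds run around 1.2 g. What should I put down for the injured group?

Periorbital thresholds after repeated impacts can depend on a few millimeters of placement. At your forward site, predict a value near sham, roughly 1.1 to 1.2 g. The same blows over bregma should lower thresholds by well over half a gram. Your righting times cannot distinguish these outcomes, because both sites cause a similar loss of consciousness.

If you need allodynia, I would do the following.

1. Use external landmarks to center bregma over the piston, and ink the tip to verify contact.
2. Pilot sham, bregma and your present site, keeping both impact groups at 0.7 J.
3. Fit threshold = sham mean + site effect, and calculate the difference between sites with a confidence interval.
4. Size the main experiment for the site you adopt.
5. Confirm the phenotype with grimace scores around day five and trigeminal ganglion Egr1 around day seven.

The evidence for this forecast is thin and confined to males at one time point, so the pilot matters. Forward impacts might still cause small or differently timed changes, or spontaneous pain.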